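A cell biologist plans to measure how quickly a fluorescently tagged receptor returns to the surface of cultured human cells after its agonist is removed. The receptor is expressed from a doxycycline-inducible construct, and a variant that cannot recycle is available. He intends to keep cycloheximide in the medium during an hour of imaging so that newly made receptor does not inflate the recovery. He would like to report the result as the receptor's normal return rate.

**1. What is he taking for granted?**

He assumes that recycling continues in cycloheximide. There is a known exception in starved and refed *vps37Δ* yeast, where 0.1 mg/ml leaves plasmid-expressed Fur4-GFP with no detectable return. This does not predict how a human receptor will behave, but it justifies a check. Normal loss of receptor from the surface is no substitute, since it doesn't test the outward journey.

**2. How should he check?**

He should withdraw doxycycline, allow receptor synthesis to run down, and add agonist to internalize the receptor. After removing the agonist, he should image matched dishes for an hour, one with cycloheximide and one without. Cells carrying the non-recycling variant, left drug-free, will show how much signal comes from lingering synthesis.

**3. How should the outcome guide him?**

No recovery in either dish is uninformative and calls for different cells or conditions. Matching recovery means he can keep the inhibitor for his chase. If the receptor comes back only in the untreated dish, he should drop cycloheximide and measure the rate after doxycycline withdrawal alone.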